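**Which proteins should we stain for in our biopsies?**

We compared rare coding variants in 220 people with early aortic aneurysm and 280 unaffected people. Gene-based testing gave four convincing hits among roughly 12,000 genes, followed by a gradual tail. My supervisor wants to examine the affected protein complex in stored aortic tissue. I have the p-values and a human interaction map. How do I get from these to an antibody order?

**Best answer**

Find the candidate complex with HotNet2, and expect to feed it just 20 genes. It mostly retains connected members of your input, so your four hits won't pull in unscored partners, and so few may not even run. Supply 50 or 100, however, and most of your antibodies could target bystanders. Cutting where the local FDR curve bends is unreliable too.

Apply the Benjamini–Hochberg correction to all your p-values, using `p.adjust(p, "BH")` in R. Keep genes on your map with adjusted values below 0.5. Usually that leaves fewer than 20, in which case take the 20 mapped genes with the lowest raw p-values. Score these as −log p and everything else as zero.

You'll get output for four edge thresholds. Report them all, see which genes keep appearing, and examine each one's carriers before ordering. Consider strong unconnected hits separately.

The support for this recipe is simulated, so try scrambling patient and control labels and redoing the testing, selection and network search to see what noise produces.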